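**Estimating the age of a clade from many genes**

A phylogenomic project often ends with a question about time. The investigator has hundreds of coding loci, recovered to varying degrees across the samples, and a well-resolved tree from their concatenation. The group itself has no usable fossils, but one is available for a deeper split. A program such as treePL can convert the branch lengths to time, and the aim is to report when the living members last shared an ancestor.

With depths expressed in substitutions per site, the result follows approximately this relation:

crown age ≈ calibration age × crown depth / calibrated node depth.

If a different alignment shortens the calibrated depth by a third and leaves the crown depth alone, the clade becomes 50% older, although no relationship has changed. Divergent outgroups and incomplete samples are likely sources of such uneven effects. The customary bootstrap interval omits them, because all replicates descend from one processed dataset. Processing can therefore be the largest uncertainty, and it has to be measured by repeating the analysis.

Begin by aligning the same loci and samples by at least two defensible methods, one of them codon-aware. When revisiting published work, reproduce its pipeline too. Next, filter each alignment at three completeness levels suited to your recovery, such as 15%, 50% and 80% of genes per sample. Preserve the taxa that define the crown and calibrated nodes. For every version, re-estimate branch lengths, cross-validate smoothing and date bootstrap replicates without altering the calibration. Analyse organellar genomes separately, treating slow, patchily recovered mitochondrial genes with caution.

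Investigate any intervals that do not overlap. Compare their depth ratios, inspect the outgroup alignments and long terminal branches, and vary one processing step at a time. Because filtering removes samples, repeat the comparison on the taxa held in common. Then vary the calibration age and clock model for the preferred, youngest and oldest versions.

Finally, tabulate each estimate with its interval and justify a preferred one by data quality. Give the span of defensible results as the main finding, described as a sensitivity range and never as a 95% interval.

These effects have not been widely measured. No general direction or correction factor is known, and a shift does not show which age is right. Less movement is expected when calibrations closely bracket the node.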